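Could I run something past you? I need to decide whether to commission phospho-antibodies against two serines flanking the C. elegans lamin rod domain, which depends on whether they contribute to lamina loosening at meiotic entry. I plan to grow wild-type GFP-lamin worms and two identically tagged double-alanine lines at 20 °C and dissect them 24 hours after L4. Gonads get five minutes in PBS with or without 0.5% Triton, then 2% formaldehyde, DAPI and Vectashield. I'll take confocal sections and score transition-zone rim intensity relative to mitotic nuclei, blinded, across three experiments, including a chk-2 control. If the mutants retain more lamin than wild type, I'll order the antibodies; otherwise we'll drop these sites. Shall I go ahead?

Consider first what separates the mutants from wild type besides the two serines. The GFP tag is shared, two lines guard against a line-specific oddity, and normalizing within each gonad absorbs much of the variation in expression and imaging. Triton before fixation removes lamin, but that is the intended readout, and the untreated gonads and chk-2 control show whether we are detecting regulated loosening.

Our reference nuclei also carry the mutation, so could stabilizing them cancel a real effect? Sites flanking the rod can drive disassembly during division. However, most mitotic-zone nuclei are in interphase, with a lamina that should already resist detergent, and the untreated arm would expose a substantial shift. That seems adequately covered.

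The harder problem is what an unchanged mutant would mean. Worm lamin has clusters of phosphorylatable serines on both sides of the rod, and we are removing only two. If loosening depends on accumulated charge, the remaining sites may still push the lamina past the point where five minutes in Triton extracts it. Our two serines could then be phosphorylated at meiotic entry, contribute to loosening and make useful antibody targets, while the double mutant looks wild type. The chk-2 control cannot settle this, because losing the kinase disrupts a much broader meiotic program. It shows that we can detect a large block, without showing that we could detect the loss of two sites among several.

If the trouble is a threshold in the assay, we need a measurement that can vary gradually. Could our untreated arm supply one? As phosphorylation weakens the polymer, some lamin should leave the rim for the nucleoplasm, lowering the rim-to-interior ratio at meiotic entry. Losing two phosphates might blunt that shift while leaving the lamina weak enough for Triton to strip. This is not guaranteed, but wild type will tell us whether the shift is measurable, and so far we are using those gonads only as a control.

I would therefore go ahead with redistribution scored alongside extraction. We should image unextracted nuclei in single equatorial planes, exposing so that the dim interior exceeds background, and express each gonad's background-subtracted transition-zone ratio relative to its mitotic ratio. A smaller drop in both mutant lines than in wild type would justify the antibodies even if extraction looks normal, as would greater retention after Triton. If neither differs, we hold off ordering and report no detectable effect, without claiming that the sites have no role.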